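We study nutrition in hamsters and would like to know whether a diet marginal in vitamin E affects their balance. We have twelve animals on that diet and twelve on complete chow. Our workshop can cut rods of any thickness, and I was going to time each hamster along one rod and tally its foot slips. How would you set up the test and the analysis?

Most people compare mean times on a single rod, but that gives an animal shuffling along on its belly the same credit as one walking equally fast. Hugging the rod might also leave fewer opportunities to slip.

Have four rods cut, and confirm with controls that they range from easy to demanding. A diet effect could surface only on the middle pair or only on the finest. Train for two days, then video three runs per rod, thickest first, with the underside and hind legs in view.

Ask a colleague who does not know the diets to call each run walked (feet on top, belly clear), crawled (belly dragging or feet clasping) or failed (fell, jumped or rescued). Divide each hamster's walked runs by all its runs. For each rod, compare the numbers of hamsters that mostly walked with Fisher's exact test at 0.0125. Only then interpret times and slips, separated by style, and consider whether weight or weakness explains any crawling.

This advice comes from mice, where findings are mixed. See whether it transfers by comparing your hamsters' crawling and walking times on the same rod.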